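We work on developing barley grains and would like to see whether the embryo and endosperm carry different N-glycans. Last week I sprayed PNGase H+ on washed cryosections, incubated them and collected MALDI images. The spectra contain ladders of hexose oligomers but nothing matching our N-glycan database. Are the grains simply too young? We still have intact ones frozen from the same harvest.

Such spectra can arise when unfixed glycoproteins wash away or their glycans stay inaccessible, so don't blame age yet. Exclude the hexose ladders. Fix your spare grains in 10% formalin for 24 hours and prepare paraffin sections. Once they are dewaxed and rehydrated, steam them for 30 minutes in citraconic buffer around pH 3. Dry them unrinsed to keep conditions acidic for PNGase H+, then digest. The evidence comes from limited nodule work and findings elsewhere vary, so verify that one fixed section gives xylosylated glycans before continuing.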